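An enzymologist would assume that finishing each reaction before starting the next gives the cleanest product. My reading on lactazole, a ring-shaped peptide, says otherwise. Let its dehydrating enzyme run to completion before adding the ring-closing one, and most of the product loses one water too many, probably because a normally spared site has time to react. What I take from this is that maximising an intermediate step can lower the final yield. Now to next week's job.

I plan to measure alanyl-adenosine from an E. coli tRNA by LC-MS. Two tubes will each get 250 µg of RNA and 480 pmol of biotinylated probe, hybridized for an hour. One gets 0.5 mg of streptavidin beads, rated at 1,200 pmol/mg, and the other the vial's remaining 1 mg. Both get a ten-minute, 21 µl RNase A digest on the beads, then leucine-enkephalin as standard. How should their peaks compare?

The second tube pushes an intermediate step harder, which pays only if later steps don't suffer. Exhaustive capture is my version of exhaustive dehydration, and free alanyl-adenosine is my finished peptide. The smaller pellet already holds 600 pmol, so there is little left to gain. The match is loose, though. I risk less product rather than a different one, so changing the order of additions isn't my remedy.

What's known for this assay, on limited evidence, is that doubling sufficient beads can cut the signal to around 40%, probably through poorer digestion. I should expect the second peak to be smaller despite identical charging. I'll give both tubes 0.5 mg, which covers the probe 1.25 times, and if I want taller peaks I'll double the RNA.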